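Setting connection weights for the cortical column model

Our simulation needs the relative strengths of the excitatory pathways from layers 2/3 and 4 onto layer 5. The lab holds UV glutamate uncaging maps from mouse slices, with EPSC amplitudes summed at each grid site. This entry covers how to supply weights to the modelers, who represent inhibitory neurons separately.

1. Remap before exporting weights. Flashes also fire parvalbumin (PV) interneurons, which apparently block neighboring excitatory spikes, shrinking pathways unequally.
2. Express halorhodopsin in PV cells across the grid, because GABA-A blockers would cause epileptiform activity.
3. Apply 593 nm light from 7 ms before until 60 ms after each flash, confirming that it stops PV spikes.
4. Record both ways and compare each layer, since evidence for the effect's size is thin.
5. Derive weights from the silenced maps, treating them as lower bounds. Ordinary maps would make the model count inhibition twice.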